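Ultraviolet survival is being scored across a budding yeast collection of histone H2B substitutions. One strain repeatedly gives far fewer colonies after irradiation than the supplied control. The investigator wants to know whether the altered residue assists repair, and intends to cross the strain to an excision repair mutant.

Survival reflects the substitution, ploidy and any other mutations together. Replating preserves all three, so it cannot separate them. Genome doubling also preserves markers and mating type, so a diploid mates unnoticed, yielding a triploid whose spores mostly die.

Two steps follow. Before crossing, measure DNA content by flow cytometry alongside known haploids and diploids. Then separate the allele from the stock's history by integrating it into a fresh haploid, building a wild-type control identically. Sensitivity may fade or deepen. Credit the residue only if sensitivity recurs in several independent isolates and segregates with the allele.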